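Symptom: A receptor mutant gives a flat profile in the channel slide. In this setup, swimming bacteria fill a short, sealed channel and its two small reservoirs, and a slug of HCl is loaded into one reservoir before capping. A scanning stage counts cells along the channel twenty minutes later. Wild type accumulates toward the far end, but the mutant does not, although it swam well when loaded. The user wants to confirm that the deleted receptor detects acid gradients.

Remedy: Watch the mutant's first seconds beside a sustained point source that leaves background pH unchanged. In an open chamber holding 270 µl, insert a microinjection needle delivering 25–100 mM HCl at roughly 0.4 picoliters per minute. Film from five seconds beforehand until 10–30 seconds afterward. Collect three or more movies per strain and plot 100 × swimmer count / mean starting count. Wild type should clear, and a motile, nonchemotactic control should not.

Possible cause: The slug may have acidified the entire channel. A late profile then mixes navigation with the ability to function in acid. Rescue by complementation, an inactive salt control and suppression by buffer all leave that ambiguity intact. Calculate stock concentration × added volume / total volume, and titrate fresh and spent medium to that dose. If bulk pH holds steady, the channel result may be sound.

Interpretation: Prompt escape means that the mutant still senses acid gradients. Delete receptors in combination next, since overlapping sensors can each appear dispensable. Lost escape in a motile strain supports a sensing role without proving direct proton detection.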